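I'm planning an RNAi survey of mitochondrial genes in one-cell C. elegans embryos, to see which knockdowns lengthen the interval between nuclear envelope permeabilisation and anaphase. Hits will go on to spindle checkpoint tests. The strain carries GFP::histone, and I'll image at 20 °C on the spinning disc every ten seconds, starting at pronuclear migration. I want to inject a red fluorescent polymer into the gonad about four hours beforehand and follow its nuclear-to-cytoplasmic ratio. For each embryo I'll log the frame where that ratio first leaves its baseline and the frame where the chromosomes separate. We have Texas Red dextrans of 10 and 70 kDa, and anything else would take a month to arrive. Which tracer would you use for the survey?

Your clock starts when a tracer that was outside the pronuclei begins to enter them, so the intact envelope must exclude it. A 10 kDa dextran can pass through nuclear pores and should be largely equilibrated before you start filming. A 70 kDa dextran should stay out, leaving dark pronuclei that fill when the barrier opens.

Could the larger molecule report that opening late? It may trail the earliest loosening of the pores, but a delay shared by all embryos cancels in the comparison. Knockdown could slow envelope disassembly itself, although your checkpoint tests should help separate that from a checkpoint delay. It does not justify waiting a month for another size.

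Injection, temperature and illumination will be matched in control RNAi embryos, so they are unlikely to create hits. Ten-second frames blur each endpoint slightly, which is tolerable for an interval lasting a few minutes. Texas Red is also easily separated from GFP.

Now think about the mothers. Mitochondrial knockdown can slow oocyte production, so their embryos may contain a different amount of dextran after four hours. Taking a ratio removes most of that difference, but dim embryos still give noisier baselines. You would then notice the rise later, shortening the measured interval and perhaps hiding a modest hit. An envelope that leaked from the outset would also spoil the timing, but that should be visible during migration, which you already record.

I would use the 70 kDa Texas Red dextran and keep your imaging schedule. As the one precaution, require each embryo to show clear, stable nuclear exclusion well above the noise before scoring it, using a cutoff fixed from your first controls. I am very confident that this is the better of your two tracers, and fairly confident that four hours will load enough embryos in most knockdowns.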